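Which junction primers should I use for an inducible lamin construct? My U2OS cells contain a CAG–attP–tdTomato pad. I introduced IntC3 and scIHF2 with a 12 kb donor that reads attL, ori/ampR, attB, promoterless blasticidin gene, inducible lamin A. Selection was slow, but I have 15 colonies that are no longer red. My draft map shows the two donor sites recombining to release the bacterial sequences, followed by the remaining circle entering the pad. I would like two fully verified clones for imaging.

**Best answer:** Change the map before designing anything. Given both donor sites, IntC3 tends to recombine the pad's attP directly with attL, without releasing the bacterial sequences first. A CAG-to-blasticidin PCR based on your draft could fail on every targeted clone you own.

In your sequence editor, linearise the complete donor at the attL core and paste it into the attP core. Swapping the arms regenerates one attP and one attL, giving:

genome – CAG – attP – ori/ampR – intact attB – blasticidin gene – lamin A – attL – tdTomato – genome.

Now look at your marker. The backbone stands between it and CAG, so you cannot assume it is expressed as designed. Consider giving it its own promoter next time. Surviving the drug and losing red fluorescence do not reveal how the DNA went in, and perhaps only a third of such colonies will check out, so test all 15.

Screen for the three structures at once:

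| Structure | Upstream primer pair | Downstream primer pair |
|---|---|---|
| Whole donor through attL (most likely) | CAG and backbone | Lamin cassette end and tdTomato |
| Whole donor through attB | CAG and blasticidin | Backbone and tdTomato |
| Circle lacking backbone | CAG and blasticidin | Lamin cassette end and tdTomato |

Notice that the downstream band from the first structure also fits your draft. You need both ends to tell them apart.

Single-cell clone the hits and sequence both junctions. Then use overlapping PCRs to confirm the interior, including the stretch from the backbone across attB. Finish with a Southern blot for copy number, choosing a digest whose probed fragment runs into neighbouring genomic DNA.

If you want blasticidin resistance driven directly by CAG, rebuild the donor without attL. Getting rid of ori/ampR takes an additional step, such as flanking it with FRT sites, expressing Flp and confirming the loss.

This bias has not been tested widely across cell lines or loci, so let your junction sequences have the final word.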